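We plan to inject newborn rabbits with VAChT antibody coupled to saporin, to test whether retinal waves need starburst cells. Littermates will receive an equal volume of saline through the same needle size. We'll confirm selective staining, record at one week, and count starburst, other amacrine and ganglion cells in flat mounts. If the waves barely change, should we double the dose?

Injection injury is the usual worry, but your matched saline group accounts for that. My concern is that you would be raising the dose of a killing agent while watching only its target's neighborhood. Staining reports binding in fixed tissue, whereas death depends on uptake and vulnerability in living cells, so casualties can lie far away. Your counts stop at the inner retina. If a doubled dose changed the waves through damage elsewhere, starburst cells would wrongly get the credit.

In young ferrets, this kind of conjugate can deplete horizontal cells as severely as starburst cells, although most ganglion cells survive and photoreceptors look normal. The reason is unknown, and in rabbits it is only a suspicion.

Before escalating, cut vertical sections at the recording age, matching eccentricity between groups. Establish in control rabbits what calbindin or calretinin labels, and use one that includes horizontal cells alongside ChAT and a ganglion cell marker. Count each class separately through the full depth. If many starburst cells remain and other classes hold up, try the higher dose and survey again. If horizontal cells are already depleted, move to an independent, more selective manipulation.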